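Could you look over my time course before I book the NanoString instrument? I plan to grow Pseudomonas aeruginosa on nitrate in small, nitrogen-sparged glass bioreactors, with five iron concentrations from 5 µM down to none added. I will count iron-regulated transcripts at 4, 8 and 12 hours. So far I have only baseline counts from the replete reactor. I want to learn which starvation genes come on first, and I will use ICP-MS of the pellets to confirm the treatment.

Replace the iron series with a calprotectin series. Whatever instrument counts the RNA, nitrate-respiring cells denied iron almost stop dividing while PrrF and pvdS stay near baseline, and intermediate iron levels are unlikely to fix that. Calprotectin sequesters Fe(II) in replete medium, letting cells grow while both transcripts rise sharply.

1. Supply every reactor with 10 mM nitrate, 5 µM Fe(II), trace metals and the 1 mM calcium that the protein needs.
2. Inoculate at OD600 0.05 without pre-starving the cells.
3. Pilot 0, 10 and 20 µM calprotectin at 37°C with buffer volumes matched. Findings differ among laboratories, so check each sampling time in your own reactors.
4. Run the time course at the lowest dose giving PrrF induction with rising viable counts, and confirm that feoB and phuR respond.
5. Verify anaerobiosis by comparing nirS with an aerobic sample. Include znuA and mntH2 probes, since the protein binds other metals too.

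Do not let ICP-MS decide whether the treatment worked. Cellular iron can fall without a transcriptional response and can change little during a strong one.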